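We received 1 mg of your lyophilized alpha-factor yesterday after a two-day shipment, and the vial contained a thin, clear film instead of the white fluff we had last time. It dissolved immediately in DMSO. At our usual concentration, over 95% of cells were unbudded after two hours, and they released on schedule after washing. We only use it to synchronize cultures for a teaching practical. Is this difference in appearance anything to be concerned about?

No, there is nothing to be concerned about. More than 95% unbudded cells after two hours at your usual concentration, followed by release on schedule, is just what good alpha-factor should give.

A milligram of peptide can dry as either white fluff or a clear film, depending on its concentration, the solvent and how it froze. Fluffy material can also collapse into a film after picking up a trace of moisture. The film looks like less material because it is more compact, and two days in transit is routine for a dried peptide.

Carry on with the same concentration and timing. Divide the DMSO stock into tightly capped aliquots, each enough for one practical, and store them at −20 °C. Let each reach room temperature before opening, since DMSO absorbs water, and mix it before handing it to the class.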